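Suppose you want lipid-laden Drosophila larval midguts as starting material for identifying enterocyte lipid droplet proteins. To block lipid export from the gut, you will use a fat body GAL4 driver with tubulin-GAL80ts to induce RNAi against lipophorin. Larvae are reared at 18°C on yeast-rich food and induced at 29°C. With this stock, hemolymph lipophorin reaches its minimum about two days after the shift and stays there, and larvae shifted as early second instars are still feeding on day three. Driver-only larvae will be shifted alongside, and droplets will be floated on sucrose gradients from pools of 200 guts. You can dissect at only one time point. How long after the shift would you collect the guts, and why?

Start with what has to build up. Enterocytes take in dietary fat and normally pass much of it to lipophorin for export. When the carrier becomes scarce, lipid keeps arriving but leaves slowly, so the surplus is stored in droplets. The amount stored depends on how long the larva has been eating with that exit restricted.

Now put the timing against that. After the shift, GAL80 must lose activity, the RNAi must take effect, and existing lipophorin must turn over. With your stock, this takes about two days. Some lipid should accumulate during the decline, but day two only marks the beginning of the strongest block. Since lipophorin stays low and the larvae are still feeding on day three, waiting gives you another full day of loading.

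What could make that extra day a mistake? Wandering larvae stop eating and begin preparing the gut for metamorphosis, but your feeding observation argues against that on day three. It gives no such assurance for day four. Recovery of export is not a serious worry either, because lipophorin remains at its minimum.

Prolonged lipid overload could stress the enterocytes and change which proteins sit on their droplets. That is a possibility, but continued feeding suggests a working gut, and your aim is to identify candidates from abundant material. It does not justify giving up the likely gain in yield. Heat effects are also a poor reason to collect early, since the driver-only larvae experience the same temperature.

Those controls could develop faster than the knockdown larvae, however, and their guts will probably yield a much thinner droplet layer. The thin layer is an expected consequence of normal export, while a difference in stage could confuse the comparison.

I would shift early second instars and collect the guts about 72 hours later, roughly one day after lipophorin bottoms out. As the one precaution, take only larvae that are still in the food with full guts, in both genotypes. I am fairly confident that this will give richer material than day two, although the size of the gain is something your timing data cannot tell us.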